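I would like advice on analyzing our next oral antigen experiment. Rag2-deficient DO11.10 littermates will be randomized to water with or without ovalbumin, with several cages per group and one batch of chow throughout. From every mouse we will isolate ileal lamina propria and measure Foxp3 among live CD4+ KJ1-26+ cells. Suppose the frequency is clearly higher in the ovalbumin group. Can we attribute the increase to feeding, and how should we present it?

Yes, and an ordinary comparison of the two groups will do.

Attribution goes wrong in this strain when someone finds no Tregs in the thymus, or almost none in the spleen, and then counts every intestinal Treg as induced. Untreated animals on chow can already have a greater Foxp3+ percentage among gut CD4+ cells than wild-type mice. What labs find varies, so each colony needs its own untreated gut measurement.

You will have exactly that. Your controls are littermates eating the same chow and sampled at the same site, so their value includes whatever background your colony carries. Foxp3+ cells in those controls would not undermine an increase above them.

Process the groups together and use the same gates. Plot every mouse, letting the plain-water group show your colony's resting level. Then report the difference in mean percentage with its confidence interval, allowing for cage in the analysis. If the result is as you suppose, write that ovalbumin feeding increased Treg frequency in the ileal lamina propria.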